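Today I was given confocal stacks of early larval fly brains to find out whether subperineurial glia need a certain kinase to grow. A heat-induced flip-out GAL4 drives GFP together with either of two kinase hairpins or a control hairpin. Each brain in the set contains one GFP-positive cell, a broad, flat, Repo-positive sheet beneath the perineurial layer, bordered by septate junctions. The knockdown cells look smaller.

Could another glial subtype be responsible? That would worry me if I were inferring the targeted cells from a driver's name, since a line can reach several populations in a young brain. Here each brain has only one expressing cell, and its position, shape and junctions identify it as subperineurial. I already know where the hairpin acts, so I can proceed normally. I will measure cell areas blind to genotype and compare each hairpin with the control. If both reduce area, I will report that subperineurial glia need the kinase for normal growth.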